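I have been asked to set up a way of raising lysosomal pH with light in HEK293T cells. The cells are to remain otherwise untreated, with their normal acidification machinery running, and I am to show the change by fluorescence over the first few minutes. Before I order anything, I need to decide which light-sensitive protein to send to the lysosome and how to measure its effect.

The usual thought would be to open ChR2 and let protons escape, but in these cells lysosomal ChR2 pushes pH lower within minutes. That acidification disappears when bafilomycin A1 blocks V-ATPase, and my pump has to stay on.

So I need lysosome-directed NpHR3.0, the chloride pump that does raise pH. I will pair its mCherry-tagged version with lysosomal pHluorin, activate at 594 nm and read at 488 nm. Over three minutes, I want to see brightening beyond that of tag-only cells given matching light. I am ordering those three constructs.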